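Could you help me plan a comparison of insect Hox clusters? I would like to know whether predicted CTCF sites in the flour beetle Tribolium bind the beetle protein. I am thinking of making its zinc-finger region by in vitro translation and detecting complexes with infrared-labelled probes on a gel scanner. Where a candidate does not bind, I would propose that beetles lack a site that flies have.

Clone the entire beetle coding sequence, because your evolutionary argument rests on negatives. In gel shifts with GST fusions of Drosophila CTCF, some Bithorax sites bind the whole protein yet go undetected with an equal mass of its 11 fingers. That has not been established for beetle CTCF or your expression system, but if it carries over, a shortened construct could masquerade as a species difference.

First, make full-length beetle CTCF and check that the product has the expected size. Next, test every candidate with it, including a mock translation, an unrelated probe and a known CTCF site. Interpret the gel only if the known site gives a specific complex absent from both negative controls. You can find out whether the beetle fingers miss sites by running a matched amount beside the whole protein, leaving their negatives unclassified until then.

Describe the shifts as binding in vitro. Occupancy in beetle tissue needs its own experiment, such as chromatin immunoprecipitation. Build your conservation table from full-length results for both insects.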